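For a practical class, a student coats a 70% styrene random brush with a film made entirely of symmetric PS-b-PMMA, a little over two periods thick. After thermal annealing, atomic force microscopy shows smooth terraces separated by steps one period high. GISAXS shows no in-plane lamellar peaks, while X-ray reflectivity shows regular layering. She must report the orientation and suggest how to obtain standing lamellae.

Question 1. When can ordinary brush rules give the wrong orientation?

They can fail in films rich in very short homopolymer, which probably migrates to the substrate. On this brush, such blends favor mostly standing lamellae and flat cylinders.

Question 2. Does that affect her interpretation?

It does not, because her film contains only diblock. The brush prefers its PS block, and the terraces and reflectivity correctly indicate horizontal lamellae.

Question 3. What should she suggest?

She should recommend the usual 55–60% styrene brush, then check for in-plane lamellar peaks.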